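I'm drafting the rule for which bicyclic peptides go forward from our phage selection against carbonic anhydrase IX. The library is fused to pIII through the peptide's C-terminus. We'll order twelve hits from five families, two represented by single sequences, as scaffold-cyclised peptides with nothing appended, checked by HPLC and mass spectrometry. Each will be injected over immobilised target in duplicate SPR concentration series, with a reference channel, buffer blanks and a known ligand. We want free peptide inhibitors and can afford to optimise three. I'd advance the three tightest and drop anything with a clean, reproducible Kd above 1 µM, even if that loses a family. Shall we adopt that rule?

During selection, pIII carries the peptide, but it also caps the C-terminus and supplies neighbouring residues that may support folding or touch the target. Multiple displayed copies can add avidity. Removing the phage may therefore weaken a real hit, and a family represented by one sequence could disappear on that account. This would matter if the aim were to explain the enrichment. The intended product, however, is a free peptide, so weak binding with nothing appended is a relevant failure, and remaking such hits with linkers is unnecessary.

Cyclisation constrains the peptide but can also yield incomplete or oligomeric products, which HPLC and mass spectrometry address. Immobilisation can damage or obstruct the enzyme, but binding of the known ligand will show whether its site remains available. The chip matrix can bind peptide, and the sample solvent can shift the refractive index, which the reference channel and blanks account for. A clean, reproducible Kd above 1 µM is consequently reasonable grounds for rejection, especially with only three optimisation places.

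The target used as bait also does more than present its active site. It exposes other surfaces, and phage binding to those are recovered too. SPR likewise reports binding wherever it occurs. Since carbon dioxide is tiny and the catalytic zinc lies deep in a cleft, a peptide can bind tightly without impeding turnover. Nothing described restricts the selection to inhibitory sites, so the three tightest could all be inactive, particularly if they belong to one family. Improving their affinity would not necessarily create inhibition.

Adopt the 1 µM cutoff, even at the cost of a family, with one condition on advancement. Test the survivors in a carbonic anhydrase IX activity assay at concentrations well above their Kd, using the material already ordered. Advance the three tightest that inhibit, passing over any that do not, and if none inhibits, reselect for active-site binding before spending the optimisation budget.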